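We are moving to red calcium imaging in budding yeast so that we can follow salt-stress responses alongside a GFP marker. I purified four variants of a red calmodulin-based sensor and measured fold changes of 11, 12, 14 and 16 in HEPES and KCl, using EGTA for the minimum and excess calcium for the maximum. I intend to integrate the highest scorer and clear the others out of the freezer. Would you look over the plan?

Picking the 16-fold variant now could mean throwing away your best sensor. You ranked the proteins without magnesium, but they will be surrounded by it in yeast. In GCaMPs, millimolar Mg²⁺ can bind calmodulin and push the calcium-free signal up severalfold while the saturated signal holds steady. The error does not cancel between relatives, since a single residue can change it greatly. The evidence comes from a few green sensors, so each red variant needs its own test.

1. Prepare calcium-free and calcium-saturated solutions at yeast cytosolic pH, each with and without 1 mM free Mg²⁺. Account for EGTA binding when calculating additions. Read every variant at one protein concentration in all four.

2. Base your ranking on R, the saturated reading divided by the calcium-free reading, with magnesium present. Record M, the factor by which magnesium raises the calcium-free reading. If nothing else changes, an M of 2 halves the range, while an M near 1 means your original figure stands. Try 0.5 and 2 mM to see whether the order is stable.

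3. Keep magnesium in the buffer while measuring Kd, the Hill coefficient n and response speed, because it can compete with calcium.

4. For resting calcium c, compute θ = cⁿ/(Kdⁿ + cⁿ). The largest expected ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Use this to compare variants, and expect that real signals may be considerably smaller.

5. Look at saturated brightness in its own right, because a dark baseline can give a faint sensor an impressive ratio.

6. Express the contenders from plasmids and compare them under salt stress and with ionomycin plus calcium, checking that the ionophore works in your strain. Clipped peaks or non-exponential recovery after salt stress may indicate saturation. Integrate the winner after that.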